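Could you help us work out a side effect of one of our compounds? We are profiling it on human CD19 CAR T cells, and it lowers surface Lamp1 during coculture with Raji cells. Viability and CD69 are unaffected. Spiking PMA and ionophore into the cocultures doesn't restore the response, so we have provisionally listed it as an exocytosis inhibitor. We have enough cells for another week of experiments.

Spend the week finding out whether treated cells can hold on to Raji cells. PMA and ionophore get around early receptor signalling, but full degranulation still relies on integrins. A compound that weakens adhesion could therefore give your result.

First, give vehicle-treated and compound-treated cells medium, PMA/ionophore, Raji cells, or both stimuli for 90 minutes. Include LFA-1-blocking antibody at 10 µg/mL and its isotype control. That check matters because the evidence is mainly from mouse T cells, is inconsistent across groups, and may not carry over to CARs.

Second, take the Lamp1 signal with both stimuli and deduct the PMA/ionophore signal. If the compound removes only what targets add, suspect attachment. If it suppresses a clear response to PMA/ionophore alone, a secretory effect gains support.

Third, dye the two populations differently and measure double-positive conjugates as a share of all CAR T events. If either test implicates contact, examine ICAM-1 adhesion and integrin pulling with DNA tension probes.

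For now, list the compound as reducing target-induced degranulation, with adhesion, granule delivery and fusion unresolved.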